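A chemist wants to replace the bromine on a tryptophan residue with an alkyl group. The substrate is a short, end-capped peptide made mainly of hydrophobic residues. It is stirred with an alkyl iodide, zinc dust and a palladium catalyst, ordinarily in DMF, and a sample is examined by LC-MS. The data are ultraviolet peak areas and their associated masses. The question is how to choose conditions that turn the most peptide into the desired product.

Each peptide molecule has three main fates. It becomes product (P), remains as bromide (B), or exchanges bromine for hydrogen (D), falling 78 Da below the bromine-79 mass. Using areas at 220 nm, conversion is roughly (P + D)/(P + B + D). That rewards a side reaction, so the quantity to maximise is P/(P + B + D).

Next, consider what limits P. The catalyst acts on dissolved peptide, whereas the organozinc reagent can decay whether or not peptide is available. When a hydrophobic substrate stays largely solid in DMF, B tends to remain high, and heavy debromination often accompanies it. Extra reagent does not address that shortage of dissolved substrate.

The solvent must therefore dissolve the peptide while sustaining catalysis. DMSO does both, yet neat DMSO is less effective than a blend, perhaps through metal coordination. It follows that DMSO should be the minority solvent.

Begin with dry 3:2 DMF/DMSO and inspect dissolution at working concentration. The proportion comes from narrow experience rather than theory, so test 3:1 too and keep the one with the higher product fraction.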